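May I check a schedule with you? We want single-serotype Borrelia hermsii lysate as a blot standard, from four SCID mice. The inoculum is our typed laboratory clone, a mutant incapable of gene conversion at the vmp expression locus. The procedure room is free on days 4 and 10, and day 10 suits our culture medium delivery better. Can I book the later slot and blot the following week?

A later slot means more generations between typing a clone and using it. That matters whenever cells can alter the trait by themselves, since their altered offspring collect in the population even when the parental form is left in peace. With wild-type B. hermsii, I'd expect most SCID cultures to contain several serotypes by day 10, and I would urge you to bleed sooner to protect your standard.

Those variants have to be generated, though, and the route is gene conversion at the expression locus. Your clone can't do that, and switching-defective cells don't develop the detectable mixtures that wild-type cells do over this period. Harvesting six days sooner would gain you no useful purity. Book day 10, pool the cultures as you normally would, and keep the blots in the following week.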